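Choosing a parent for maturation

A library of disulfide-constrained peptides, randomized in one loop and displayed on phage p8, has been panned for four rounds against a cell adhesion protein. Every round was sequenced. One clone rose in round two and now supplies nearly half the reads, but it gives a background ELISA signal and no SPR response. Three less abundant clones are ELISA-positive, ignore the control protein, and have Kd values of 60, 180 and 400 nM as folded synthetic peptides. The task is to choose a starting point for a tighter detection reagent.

Start from the confirmed binders, with the 60 nM peptide as the first choice.

An abundant clone that fails both assays deserves a maturation effort of its own when every available hit is weak, with Kd values of tens of micromolar or worse. The many peptide copies on a p8 particle let selection enrich binding that neither assay can detect. In such a pool, a negative clone may be only slightly weaker than the positives and have more room to improve.

Here, three specific hits already bind in the nanomolar range. The abundant clone might be a very weak binder or a fast grower, but the choice of parent does not depend on finding out.

Transfer the three confirmed peptides to monovalent p3 display and check that their ELISA signals exceed twice background. Softly randomize the binding loop, using 70% of the parental nucleotide and 10% of each alternative at every base, and select with increasing stringency. Finally, synthesize and fold several descendants and rank them by SPR, since similar ELISA signals can conceal very different affinities.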